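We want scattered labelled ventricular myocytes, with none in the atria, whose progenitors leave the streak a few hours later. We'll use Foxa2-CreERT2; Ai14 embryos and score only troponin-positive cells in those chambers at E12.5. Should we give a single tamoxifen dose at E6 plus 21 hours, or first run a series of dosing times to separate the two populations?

Labelled endoderm might seem a nuisance, but your troponin stain excludes it. The more interesting issue is that the drug will still be active when the unwanted cohort comes through. Where successive cohorts share a driver, the later one can label better despite an early dose. With T-CreERT2, atria outlabel ventricles about threefold, probably because T strengthens in between.

That requires the later cells to make CreERT2, however, and atrial progenitors don't express your driver. Residual tamoxifen has nothing to activate in them, so a time series would spend litters on a separation that Foxa2 already supplies.

Go ahead with the single dose at E6 plus 21 hours. Expect roughly 10% ventricular coverage and an occasional blank heart, and score at E12.5 as planned.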